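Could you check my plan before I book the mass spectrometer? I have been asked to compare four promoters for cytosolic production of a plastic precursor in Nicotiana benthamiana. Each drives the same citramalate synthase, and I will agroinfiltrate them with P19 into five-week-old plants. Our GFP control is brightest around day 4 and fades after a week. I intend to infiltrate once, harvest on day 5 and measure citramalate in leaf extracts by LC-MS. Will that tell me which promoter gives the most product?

A metabolite measurement reflects how much product has built up by harvest, and that can lag well behind the peak of expression. The lag matters when leaves make the polymer poly-3-hydroxybutyrate (PHB) in the cytosol. PHB can be undetectable at days 3–5, so those experiments call for a second infiltration on day 5 and a harvest on day 13.

Your product, however, is citramalate. It is soluble, is made in one enzymatic step and is measurable by day 5 in this system. Your single infiltration and day 5 harvest are appropriate, so go ahead as follows.

1. Grow fresh cultures and adjust every construct strain and the P19 strain to the same OD600, such as 0.5. Mix each construct equally with P19.
2. Infiltrate mature leaves at comparable positions and mark the treated areas. Allow about ten plants per promoter, and distribute the treatments randomly across the growth shelf.
3. Include controls that receive an empty vector and P19 at the same total density. These establish the background signal in infiltrated leaves.
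4. On day 5, note any damage, cut tissue from within the marks, weigh it and freeze it immediately. Collect all groups at the same time of day.
5. Grind the frozen tissue and extract the polar metabolites, adding the same amount of internal standard to every sample. Run the extracts in random order alongside a calibration series of authentic citramalate.
6. Check that your reference promoter gives a signal above both the controls and the quantification limit. Then compare citramalate per gram of tissue, treating each plant as one replicate and reporting confidence intervals.

The fading of GFP after a week does not affect this plan, because your samples will already be in the freezer.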